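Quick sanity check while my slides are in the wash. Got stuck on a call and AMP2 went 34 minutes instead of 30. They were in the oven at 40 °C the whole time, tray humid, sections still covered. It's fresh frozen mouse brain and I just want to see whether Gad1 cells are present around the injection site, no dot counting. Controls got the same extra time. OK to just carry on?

Yes, carry on. Four extra minutes in AMP2 won't affect whether you can see Gad1 cells. The things that really hurt at this stage are sections drying out or the temperature dropping, and you had neither. At most you might get slightly stronger signal or background, and your controls had the same treatment, so they're still a fair comparison.

Finish the usual two 2-minute washes and give AMP3 its normal time, which is 15 minutes at 40 °C if you're using Multiplex v2. There's no need to shorten anything or add washes to compensate. Just jot the 34 minutes in your notes.

Gad1 is abundant, so positive cells should be obvious, often with dots merging into clusters. When you image, use the contralateral side as a handy reference. Blood and macrophages along the needle track can autofluoresce, so look for punctate signal around a nucleus that shows up only in the Gad1 channel.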